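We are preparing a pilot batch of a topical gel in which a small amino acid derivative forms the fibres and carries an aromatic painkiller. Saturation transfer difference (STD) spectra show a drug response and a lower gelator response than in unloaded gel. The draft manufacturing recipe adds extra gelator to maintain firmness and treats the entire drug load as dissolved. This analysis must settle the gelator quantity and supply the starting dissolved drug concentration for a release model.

Both decisions depend on whether the drug joins the fibres. Reading lower gelator STD as displacement assumes a fixed number of sites, which fibres lack. A bulky, exchanging drug may co-assemble and stiffen the gel. The draft would then add unnecessary gelator and overstate the dissolved dose.

1. We will prepare replicate loaded and unloaded gels with identical total gelator, so that dilution cannot mimic a drug effect.

2. Once intensities stabilise, we will quantify both components by fully relaxed solution proton NMR against a coaxial standard. Rigid material is invisible, so each solid fraction equals 1 − visible concentration/total concentration.

3. We will examine wet samples by carbon-13 cross-polarisation magic angle spinning (CP/MAS), since drying would precipitate dissolved drug. Broad drug peaks together with drug STD will support incorporation. Sharp peaks matching pure drug, with extra powder diffraction reflections, will indicate separate crystals. Weak STD without CP/MAS peaks will suggest surface contact.

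4. We will saturate a network-only region for 0.25–6 seconds, calculate STD = (I₀ − Isat)/I₀ from reference and saturated intensities, and fit STD(t) = STDmax[1 − exp(−kt)]. Initial slopes, STDmax × k, will be interpreted only alongside steps 2 and 3.

5. Incorporation with more solid gelator will flag possible stiffening, while more dissolved gelator will flag softening. We will check incorporation by testing whether the drug's proton T₁ values track the gelator's until melting.

6. Because these patterns rest on narrow evidence, rheology will decide the recipe. We will add gelator only if the storage modulus is reproducibly below target, treating differences near 10% as possible noise.

7. The release model will start from the measured dissolved drug concentration, with solid drug as a separate reservoir. Its release rate will be measured directly. Any recipe change will require new concentration measurements, because extra fibres may take up more drug.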